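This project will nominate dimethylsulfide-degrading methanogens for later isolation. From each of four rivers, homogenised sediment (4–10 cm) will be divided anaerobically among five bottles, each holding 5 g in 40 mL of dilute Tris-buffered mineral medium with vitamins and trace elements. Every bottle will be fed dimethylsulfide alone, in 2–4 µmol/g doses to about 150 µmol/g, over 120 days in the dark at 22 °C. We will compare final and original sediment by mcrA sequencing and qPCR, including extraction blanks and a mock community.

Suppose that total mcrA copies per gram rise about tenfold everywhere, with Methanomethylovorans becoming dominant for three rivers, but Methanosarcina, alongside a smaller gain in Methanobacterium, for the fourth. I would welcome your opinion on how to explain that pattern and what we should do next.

If I imagine the isolates eventually failing to use dimethylsulfide (DMS), despite clean blanks and an accurate mock community, I work back to the incubation. Those controls can't tell me whether four months in medium would have selected the same organisms on sediment carbon alone.

How likely is that? Each mole of DMS can yield 1.5 moles of methane, so the feed represents up to about 225 µmol per gram. At a few grams of biomass per mole of methane, that could support very roughly a billion cells per gram, ample for a tenfold rise in typical sediment. Native organic matter would have to sustain nearly 2 µmol of methane per gram daily to match it, which is unlikely as the readily degradable material runs down. Moreover, both dominant genera contain known DMS users, and Methanomethylovorans is a methyl-compound specialist that ordinary decay would hardly favour. Methanosarcina is more versatile, so its case is somewhat weaker, but DMS remains its likeliest support.

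I could also go wrong by nominating everything that increased. Methanobacterium generally lives on hydrogen and carbon dioxide and isn't an established DMS degrader. Its smaller gain is readily explained by hydrogen from fermentation or leakage from Methanosarcina growing on methyl groups.

I therefore read this as DMS-driven enrichment, with Methanomethylovorans the candidate in three rivers and Methanosarcina in the fourth, probably reflecting different starting populations or sediment chemistry. I would transfer the enrichments into fresh medium with low, repeated DMS doses, confirming DMS loss and methane production against unfed transfers, and then isolate by dilution to extinction or anaerobic colony picking. I would treat Methanobacterium as a probable companion and check that it is gone from the final Methanosarcina culture.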